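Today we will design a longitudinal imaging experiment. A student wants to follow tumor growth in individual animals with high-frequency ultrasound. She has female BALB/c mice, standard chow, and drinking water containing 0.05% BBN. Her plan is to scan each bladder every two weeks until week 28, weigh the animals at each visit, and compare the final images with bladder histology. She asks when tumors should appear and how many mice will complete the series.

Extend the scans and the histology to the kidneys and ureters, and finish near week 17. In BALB/c females on this regimen, expect nearly nine in ten evaluable mice to have carcinoma of the renal pelvis or ureter by weeks 17–20. Fewer than one in five will have bladder cancer. She could record one clean bladder after another while her animals die of tumors outside the image.

First, match strain and sex to the question. Late bladder tumors with few early deaths are what you expect of C57BL/6 females. For bladder cancer, she should order C57BL/6 males. For upper tract cancer, she has the right mice.

Second, watch for weight loss, hunching, and hematuria from month one, since invasion can occur by month two. Allow for losing perhaps a third early. Write upper tract carcinoma into the protocol as the most probable cause, pending necropsy. Obstruction and kidney failure might be the mechanism, but that is unproven.

Third, whatever the scans show, collect both kidneys, both complete ureters, and the bladder, including from mice found dead. Section the pelves and ureters however healthy they look. Tumors often occupy just one side, but the other side also carries DNA damage, so normal controls must be untreated mice.

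Fourth, specify one diet and record it. Purified, alanine-free feed can suppress upper tract cancer while bladder cancer still develops. We cannot yet credit either alanine or gut bacteria.

Fifth, report the sites separately. For the upper tract, add left-positive and right-positive mice, subtract bilateral cases, and divide by the number examined. Then add unexamined deaths to the denominator, counting them first as negative and then as positive, to get bounds.

Finally, verify that declining mice had invasive tumors and drank normally. If not, look for another explanation. The evidence is narrow, and the cause of the deaths is inferred, so she should pilot her own supplier and chow. Other doses or durations may behave differently.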